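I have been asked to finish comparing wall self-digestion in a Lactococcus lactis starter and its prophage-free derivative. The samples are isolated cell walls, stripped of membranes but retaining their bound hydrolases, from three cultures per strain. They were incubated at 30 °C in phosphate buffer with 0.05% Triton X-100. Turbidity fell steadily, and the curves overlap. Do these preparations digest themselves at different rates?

A rushed verdict would wrongly blame the overlap on Triton. That worry belongs to intact cells, where detergent can erase a membrane-dependent difference. With those, I would test 30 and 37 °C with and without Triton, watching plain buffer at 37 °C especially. These samples have no membranes to permeabilize, and they digest well enough to compare. I will calculate 100 × (1 − ODt/OD0) from blank-corrected readings as usual. If the gap lies within culture-to-culture variation, I will report no detectable difference in wall self-digestion.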